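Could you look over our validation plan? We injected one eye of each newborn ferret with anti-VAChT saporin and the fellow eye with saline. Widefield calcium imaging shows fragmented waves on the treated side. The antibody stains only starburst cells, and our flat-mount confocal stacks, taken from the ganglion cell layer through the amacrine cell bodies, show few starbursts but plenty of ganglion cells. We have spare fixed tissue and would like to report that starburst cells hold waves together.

Section the spare tissue vertically and count horizontal cells with calretinin or calbindin. Your stacks stop short of them, and this conjugate can deplete them as severely as starbursts while most ganglion cells survive. Fixed-tissue staining cannot tell you which living cells take up toxin.

For each class, calculate 1 − (treated density / fellow-eye density) at matched eccentricity, confirming unexpected losses with another marker. Evidence for this damage is limited, so let your counts decide. If horizontal cells are depleted or uncounted, attribute the fragmented waves to the treatment and leave the starburst contribution unresolved.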